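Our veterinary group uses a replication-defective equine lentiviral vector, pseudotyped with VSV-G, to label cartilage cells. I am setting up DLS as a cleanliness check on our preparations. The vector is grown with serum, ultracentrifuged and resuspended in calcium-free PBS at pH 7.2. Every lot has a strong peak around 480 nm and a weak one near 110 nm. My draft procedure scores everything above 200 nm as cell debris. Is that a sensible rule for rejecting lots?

That rule could reject good vector. VSV-G lentiviral particles can self-aggregate near 400-500 nm in neutral, calcium-free buffer, because purification removes serum proteins that keep them apart. The evidence comes from one laboratory and may not carry over to your equine vector, so test it as follows.

1. Measure the vector, diluent and an identically processed mock harvest with fixed attenuation and measurement position. Compare correlation curves as well as histograms. Filter only the buffer, since filtering the sample removes what you want to identify.

2. Calculate R = aggregate peak intensity / free-virus peak intensity. Large particles dominate scattering, so R is not a ratio of particle counts.

3. Titrate serum up to 10% into aliquots at several vector dilutions, counting carried-over serum and keeping the pH below 7.4. This is the key step, and what matters is serum per virion. Clusters should give way to a peak near 60-100 nm, with R falling as much as tenfold or more. Free protein will appear near 10 nm.

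4. Confirm dispersal separately, because serum particles near 60 nm also lower R. Pass spare aliquots through a 0.2 µm filter. Dispersed vector keeps its signal, whereas clustered vector loses its large peak and may lose about half its capsid protein. Use a capsid assay suited to your vector.

5. Treat an aliquot of the original stock with anti-VSV-G antibody and magnetic beads, alongside a control antibody. Specific removal of the large peak shows that it carries the envelope protein.

6. If a peak near 200 nm develops and the protein peak disappears, suspect serum and calcium at raised pH. Test whether EDTA prevents it, and include virus-free medium.

If the large peak disperses with serum and is captured by the antibody, record it as clustered vector, which may still be active. Compare future lots at matched serum, pH, calcium and standing time.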